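You might watch albumin do nothing to the proton channel Hv1 and decide that it isn't an activator. But look at the bath. In cultured cells, the chelator added to mop up zinc already makes the channel open more readily, probably by favouring the same state as albumin. A background condition can spend the whole response before your treatment arrives.

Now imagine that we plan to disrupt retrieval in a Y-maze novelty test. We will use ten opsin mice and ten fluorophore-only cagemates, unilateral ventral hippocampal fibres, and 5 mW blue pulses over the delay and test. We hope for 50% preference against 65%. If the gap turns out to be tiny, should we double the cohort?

Notice that our baseline, too, is measured under an added stimulus, and whatever that stimulus takes is unavailable to the treatment. Light is our chelator and neural activation our albumin, so a powerful manipulation could look useless.

That 65% may hold with sample-phase light, but delay-and-test light can put opsin-free mice at chance, probably by distracting them. More animals cannot reveal the loss of a preference that isn't there. And while you can omit a chelator, you need your light. So check controls against 50% first. If they are close, try covering the implant and habituating them to flashes, both unproven, then pilot against unlit mice. Expand only if clear preference returns, and otherwise change the task.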